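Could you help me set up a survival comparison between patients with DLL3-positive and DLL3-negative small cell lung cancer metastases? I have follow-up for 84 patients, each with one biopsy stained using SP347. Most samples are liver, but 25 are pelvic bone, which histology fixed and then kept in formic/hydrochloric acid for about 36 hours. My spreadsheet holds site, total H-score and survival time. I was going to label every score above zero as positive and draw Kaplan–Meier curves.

Rebuild the DLL3 groups before drawing any curves. Your bone protocol can both weaken true staining and produce membranous staining in negative cells. A score above zero could therefore put patients in the wrong group, and because the error follows biopsy site, it could masquerade as a prognostic effect.

1. Add each block's decalcifier and exposure time to the spreadsheet.

2. Have the slides reread, blind to outcome, with separate cytoplasmic and membranous entries. Real expression is typically granular and cytoplasmic, and a total H-score hides that distinction.

3. Code membranous-only staining in the acid-treated bone as "indeterminate, possible decalcification artefact", whatever its score. These patients belong in neither group yet. Keep weak or mixed staining in the liver samples as positive.

4. Seek undecalcified or validated, gently decalcified tumour for those patients, ideally from the same lesion. Recutting the bone block will not help.

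5. Run the comparison, state how many remain unresolved, and repeat it without the acid-treated samples, since unstained bone may also have lost signal.

Don't adjust the scores numerically. The evidence rests on a few cell lines and supplies no correction factor.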